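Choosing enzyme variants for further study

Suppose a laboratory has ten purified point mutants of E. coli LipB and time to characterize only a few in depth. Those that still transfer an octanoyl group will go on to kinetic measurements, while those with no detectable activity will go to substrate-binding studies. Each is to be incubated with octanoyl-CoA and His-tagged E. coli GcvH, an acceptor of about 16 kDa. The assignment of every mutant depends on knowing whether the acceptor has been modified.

The mutants can be sorted by 12% SDS-PAGE, on which octanoylated tagged GcvH runs visibly ahead of the apo protein. Reasoning from mass leads to two mistakes here. One is to reject the gel because 126 Da seems too little to resolve. The other is to expect the heavier form to lie higher, and so to mistake product for starting material or a breakdown fragment. The cause of the faster migration is unknown, but it is not cleavage, since mass spectrometry shows the expected addition of one octanoyl group.

First, set up one reaction per mutant with 5 µM enzyme, 25 µM GcvH and 75 µM octanoyl-CoA in 50 mM Tris-HCl, pH 8.0, and 200 mM NaCl. Include a wild-type reaction and one without enzyme.

Second, incubate for two hours at 30 °C. Stop the reactions by adding SDS loading buffer to 1× final, and keep them at −20 °C if the gel is to be run later.

Third, load the samples on a 12% SDS gel with apo-GcvH and the no-enzyme control beside them, then run and stain it. A 12% native gel also reveals the product, but the two forms are more distinct with SDS.

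Fourth, find the apo position in the control lanes. A GcvH band below that position, present only when enzyme was added, is product. A doublet indicates partial conversion, and a lower band alone indicates that little or no apo protein remains.

This reading is qualitative. Where an estimate of conversion is wanted, calculate lower / (upper + lower) from the band intensities and calibrate it against known mixtures. For the later kinetics, one option is to quench in 0.1% trifluoroacetic acid, separate by C18 reversed-phase HPLC with an acetonitrile gradient and integrate at 220 nm. Apo-GcvH elutes first.

Finally, send the mutants that produce the lower band on to kinetics, and assign those that leave only the upper band to the binding studies.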